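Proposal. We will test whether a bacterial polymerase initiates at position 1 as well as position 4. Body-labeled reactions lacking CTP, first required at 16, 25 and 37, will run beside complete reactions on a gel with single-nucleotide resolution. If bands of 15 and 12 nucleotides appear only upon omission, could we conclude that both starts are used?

Review. The argument rests on size, which misleads wherever a second species shares the expected one's length. Counts of antiviral silencing RNAs, for example, can be inflated by other viral fragments in the same size window. In omission assays, downstream RNA can leak to the next stop and match the upstream product, making that band merely an upper bound.

This requires two stops to be as far apart as the starts. Here the starts differ by three, and the stops by at least nine. The downstream start can give 12, 21 or 33 nucleotides, and the upstream start 15, 24 or 36. None coincide, the gel resolves them all, and the complete reaction accounts for abortive products.

Length is sufficient under these conditions. The stated result would support both starts, and I recommend proceeding as written.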